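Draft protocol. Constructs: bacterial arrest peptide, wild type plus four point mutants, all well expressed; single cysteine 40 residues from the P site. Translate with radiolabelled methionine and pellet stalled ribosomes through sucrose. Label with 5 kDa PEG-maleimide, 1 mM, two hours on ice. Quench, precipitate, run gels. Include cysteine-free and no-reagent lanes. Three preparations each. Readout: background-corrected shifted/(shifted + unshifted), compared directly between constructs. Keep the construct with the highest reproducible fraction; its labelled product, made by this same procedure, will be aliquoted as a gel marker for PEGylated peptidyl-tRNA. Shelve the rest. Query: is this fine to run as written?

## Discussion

The exit tunnel holds roughly 30 to 35 extended residues, and more if the chain compacts, so a cysteine at 40 sits near the mouth. I'd expect it to be reachable by 5 kDa PEG, with mutations possibly changing its exposure. At 1 mM, reagent should exceed ribosomes by around a thousandfold, and pelleting removes most competing thiol from the translation mix. An exposed cysteine should react within minutes, even cold, so two hours leaves room for partly sheltered ones.

That long incubation could flatten differences between constructs. Mutants could also differ in stalling, and precipitation might recover PEGylated and unmodified material unequally. Those effects would matter if you were reading the fractions as evidence of conformation. But you are choosing whichever gives the most completely shifted product, then making it by the same procedure, so any such bias carries over into the marker itself. If all five tie, any will serve.

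Could you select the wrong band? Released peptide should mostly stay above the sucrose, and it runs far from a species carrying about 25 kDa of tRNA. Labelled ribosomal proteins are not radioactive. Reaction at amines or thiolated tRNA bases would appear in the cysteine-free lane, while the no-reagent lane locates the unshifted species. Adding 5 kDa of PEG to something around 30 to 40 kDa should give a clearly resolved shift, especially as PEG retards migration more than its mass suggests.

The ester linking peptide to tRNA is sensitive to alkali and heat, but two hours on ice near neutral pH should cost little, and the usual handling for peptidyl-tRNA covers the gels and aliquots. Three preparations are enough to find a dependable producer, since picking a close runner-up would do no harm.

I see no likely failure for this purpose. Run it as written.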